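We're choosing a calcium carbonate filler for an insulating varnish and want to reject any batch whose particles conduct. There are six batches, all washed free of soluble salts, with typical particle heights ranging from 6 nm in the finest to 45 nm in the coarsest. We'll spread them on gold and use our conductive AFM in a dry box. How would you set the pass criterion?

Leftover salt would be most people's first suspect, but your washing deals with it. Notice instead that changing batches also changes the distance between the electrodes. When a test's geometry varies with the specimen, differences in background can be mistaken for differences in material. Your finest particles bring the tip much closer to the gold, so a single current threshold could reject perfectly good filler merely for being small.

Leakage can produce an I/V slope on insulating particles up to approximately 20 nm high, much farther than tunnelling would suggest. Its origin is unsettled, and not every lab sees it reach so far, so check your instrument before writing a specification.

Mount insulating vaterite and conducting gold particles covering 6–45 nm on the same substrate. Vacuum-dry them overnight with the batches, and measure everything with the same tip type and settings. Plot each slope near zero bias against the actual height of the tip above the substrate, and find where vaterite falls to the noise while gold holds up.

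Above that height, reject batches with slopes clearly greater than vaterite's. Below it, current earns neither a pass nor a fail. For those batches, seek supporting evidence from thicker, continuous pieces, and avoid loose powder piles, whose bad contacts could let a conducting batch through.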